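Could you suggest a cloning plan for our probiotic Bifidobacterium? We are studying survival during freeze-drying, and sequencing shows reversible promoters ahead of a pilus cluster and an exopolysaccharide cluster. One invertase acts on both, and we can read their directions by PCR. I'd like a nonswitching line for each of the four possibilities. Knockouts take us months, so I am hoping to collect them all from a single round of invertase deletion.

One round is enough, but expect its knockouts to be mostly alike, inheriting your culture's favored directions. Transform one with a replicating, curable plasmid expressing the invertase. This restarts flipping and may abolish the usual preference, so scarce states become findable. I only know of evidence in Bacteroides, so verify by PCR that both directions are abundant at both sites, adjusting expression if necessary. Then subculture several tubes unselected, patch for antibiotic sensitivity, and genotype those colonies. Keep representatives of all four that lack the invertase gene and remain unchanged on passage.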